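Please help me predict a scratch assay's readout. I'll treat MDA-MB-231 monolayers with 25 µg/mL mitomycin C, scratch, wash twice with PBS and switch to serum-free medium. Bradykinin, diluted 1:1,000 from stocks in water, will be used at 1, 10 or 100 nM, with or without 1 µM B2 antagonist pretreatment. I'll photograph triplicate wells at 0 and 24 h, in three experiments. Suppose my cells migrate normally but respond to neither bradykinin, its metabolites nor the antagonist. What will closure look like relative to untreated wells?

The detail that catches my eye is that your reference wells are untreated, whereas the bradykinin wells also receive a little solvent. For that to create a difference, the solvent would have to affect motility on its own. Here it is water at 1:1,000, or 1 µL per mL, which lowers osmolality by roughly 0.3 mOsm/kg out of about 300. That is less than ordinary evaporation changes it during a day in the incubator, and far too little to alter migration. The mitomycin C, washes and serum withdrawal are shared by all wells, so they set the baseline without separating the groups.

You should therefore see essentially the same closure everywhere. Bradykinin at 1, 10 and 100 nM will each give about 100% of the untreated value, with no dose trend, and antagonist pretreatment will leave that unchanged.

The scratches will still narrow, because MDA-MB-231 cells move without an added stimulus. With division blocked and no serum, expect partial closure at 24 h, with ragged edges and individual cells entering the gap. The absolute amount depends on your scratch width and cells, but if untreated wells close by 35%, for example, the others will also sit near 35%.

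Individual wells will scatter, and the baseline may shift between days. Once you normalise each experiment to its own untreated wells, the plot should be a flat row of bars around 100%.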